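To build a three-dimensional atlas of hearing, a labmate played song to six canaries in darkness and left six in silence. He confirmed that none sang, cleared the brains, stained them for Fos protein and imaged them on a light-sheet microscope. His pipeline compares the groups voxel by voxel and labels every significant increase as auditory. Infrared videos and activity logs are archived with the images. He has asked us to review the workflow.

Use the videos to decide which brains enter the comparison. Playback can provoke hopping in the dark, and movement induces activity genes beside the song nuclei. A voxel test will call that tissue auditory however good the imaging is.

Someone who has seen neither the images nor the treatment labels should count hops, steps and wing movements from an hour before playback until collection. Derive a cutoff from resting controls, apply it to both groups, and build the atlas from awake, silent birds below it. Report the exclusions, since they may favor less responsive animals.

Six listeners may then prove too few. If a fraction p qualifies, retaining six takes about 6/p. Losses of half or more are plausible, but that is a weakly supported figure from zebra finches, so calculate p from these canaries.

Map the movers separately, and label clusters found only in them as movement-associated. Keep every cluster where still listeners exceed still controls, even if movement also drives it. A movement covariate cannot rescue the analysis unless the groups overlap in activity.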